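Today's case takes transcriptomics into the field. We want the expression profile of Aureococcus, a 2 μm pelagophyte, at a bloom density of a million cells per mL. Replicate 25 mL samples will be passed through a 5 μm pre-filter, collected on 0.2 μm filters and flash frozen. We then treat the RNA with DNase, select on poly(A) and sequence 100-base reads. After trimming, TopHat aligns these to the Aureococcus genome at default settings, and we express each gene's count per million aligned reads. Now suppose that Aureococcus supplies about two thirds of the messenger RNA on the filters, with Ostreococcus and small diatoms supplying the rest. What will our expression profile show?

Ostreococcus and the smallest diatoms pass the pre-filter, and their messages carry poly(A) tails, so they will contribute about a third of our reads. Could those reads be counted as Aureococcus genes? To align at default settings, a 100-base read must match with no more than about two mismatches. These algae are very distant relatives of Aureococcus, and even genes for conserved proteins such as actin and tubulin generally differ at many more positions than that, especially at synonymous sites. Almost all their reads will therefore fail to align, apart from a few conserved stretches of residual ribosomal RNA, which we do not count as protein-coding genes.

Because we divide by aligned reads, the other species also drop out of the denominator. Their presence simply costs us sequencing depth, with at most about two thirds of reads aligning. Our profile will show the relative abundance of Aureococcus's own polyadenylated transcripts at the time of sampling, essentially undistorted by its neighbours.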